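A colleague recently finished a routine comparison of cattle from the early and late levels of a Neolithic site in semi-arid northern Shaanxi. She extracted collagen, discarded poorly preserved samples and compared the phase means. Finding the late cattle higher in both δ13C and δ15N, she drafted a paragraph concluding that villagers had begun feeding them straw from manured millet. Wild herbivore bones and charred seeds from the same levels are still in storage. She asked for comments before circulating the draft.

The laboratory work is sound, but the draft assigns the whole nitrogen increase to manure. That assumes a shift towards wild C4 forage would not raise δ15N. In this region, wild C4 herbs can stand a couple of per mil above neighbouring C3 herbs, so a change in grazing could mimic the proposed change in farming.

The main revision is to remove that natural contribution before interpreting anything. She first needs the offset D, meaning wild C4 δ15N less wild C3 δ15N. It should come from plants sharing unmanured sites, so that climate does not distort it, with species weighted by their likely place in cattle diets. Until she has those, she can work with 2.3‰ and show the outcome from 1‰ to 5‰, the upper end representing nitrogen-rich forbs. Zero and negative offsets belong in the same table.

She should then derive the C4 fraction, f, for each phase from δ13C. Should the C4 and C3 forages differ in nitrogen concentration, N4 and N3 respectively, the appropriate quantity becomes f × N4 / (f × N4 + (1 − f) × N3).

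The increase expected from grazing is D × (late f − early f), or a little over 0.2‰ for every ten percentage points of C4 at the working value. She should subtract this from her measured increase and give the remainder an uncertainty that covers D, the diet estimates and both phase means.

If the remainder cannot be told from zero, the paragraph should say that wild plants are sufficient and that straw feeding stays an open question. A clear excess would justify proposing manure, provided she also weighs drier pasture, dung-enriched pasture and physiological effects.

The offset itself is thinly documented, other laboratories report mixed results, and it should not be borrowed for pasture dominated by perennial C4 grasses. Her stored material offers a check. The wild herbivores' slope of δ15N against C4 fraction would estimate the ancient D, and any charred millet would show whether the crop was enriched.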